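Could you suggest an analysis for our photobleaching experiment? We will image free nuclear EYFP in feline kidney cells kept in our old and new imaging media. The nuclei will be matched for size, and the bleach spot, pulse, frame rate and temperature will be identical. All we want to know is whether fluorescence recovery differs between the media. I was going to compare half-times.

Half-times will do the job. Trouble begins when a nuclear recovery is turned into one diffusion coefficient and read as the speed of most molecules. A small slow pool, should there be one, can move that number while the fast coefficient stays put. Reports of such pools vary from lab to lab, so for that sort of claim you would check each condition against a simulation of the bleach.

You are asking only whether recovery differs, with settings and nuclear sizes matched. Your answer makes no claim about pools.

Subtract background, correct for fading during imaging and normalise every curve the same way. For each nucleus, find the time from the end of the bleach until the signal is halfway between its first post-bleach value and its plateau. Alternate the media within each session, and repeat with independent cultures on several days, treating those as your replicates. Then report the difference in half-time, with its confidence interval, as your measure of how recovery differs between the media.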